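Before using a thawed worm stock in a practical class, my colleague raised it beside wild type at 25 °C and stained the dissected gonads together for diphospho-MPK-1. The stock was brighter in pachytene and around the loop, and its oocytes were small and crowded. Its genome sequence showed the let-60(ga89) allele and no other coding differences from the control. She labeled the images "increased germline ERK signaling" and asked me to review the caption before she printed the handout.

The caption is right. I would question such a label if someone had removed a gene of uncertain function and inferred its role from a bright loop alone. In that setting, phosphorylation can rise while output falls, possibly because the missing protein both passes on the signal and restrains the pathway. Worms lacking rskn-1 are the familiar warning, since their loops stain strongly although the deletion suppresses activated Ras and enhances weak mpk-1.

Her stock, however, differs from its control by a known activating allele of Ras itself. The change lies upstream of MPK-1, and the genes for its substrates and feedback regulators are intact. Nothing has been removed that would separate the extra phosphorylation from its consequences. She also used the temperature at which this allele shows its germline phenotype, and the pachytene staining and small oocytes are what it should produce.

She does not need further crosses to establish the direction. She can add the genotype, temperature and scale bar, display both panels with identical settings, and print the handout.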